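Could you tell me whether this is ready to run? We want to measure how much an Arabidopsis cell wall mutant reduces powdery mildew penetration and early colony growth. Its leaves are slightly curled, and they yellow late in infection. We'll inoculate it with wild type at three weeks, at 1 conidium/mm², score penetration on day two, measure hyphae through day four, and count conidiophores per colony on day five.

The late yellowing made me pause, because an assay that stops early reports whatever comes afterwards as missing. If you were after resistance accompanying late tissue death, this design could give a false negative. That resistance probably depends on inoculum density, and is better sought at about 100 conidia/mm², with conidiophores counted per mm² on day seven.

But a deadline only hides events that fall beyond it. Penetration and early colony growth both happen within your observation period, and they are just what sparse assays are suited to. Well-separated spores let you follow each attempt at entry and measure each colony without overlap.

So yes, it's ready. Run it at 1 conidium/mm² on your stated schedule, treat plants as replicates, and repeat the inoculation independently as you normally would.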